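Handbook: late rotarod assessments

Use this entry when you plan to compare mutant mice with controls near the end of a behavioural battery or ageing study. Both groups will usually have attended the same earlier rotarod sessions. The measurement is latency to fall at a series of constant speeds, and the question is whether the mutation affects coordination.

1. Report earlier training with any null result. Equal scores can conceal impairment: rod-experienced Pgc1α SINE knockouts match equally trained controls at each speed but fall short on an unfamiliar reversing rod.

2. Add two trials at 10 rpm, reversing approximately every 15 seconds, with a 5-minute cutoff. These reveal that line's deficit and are the first choice for other lines, where the pattern is unconfirmed.

3. Repeat the familiar protocol alongside them, to check whether the tasks disagree at the same age.

4. Call coordination normal only after the new, demanding test is also passed.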